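A hasty reader of an algal protein survey would dismiss any protein that is no more concentrated in crude lipid droplets than in control fractions. That can dismiss the main droplet coat itself, possibly because impurities dilute the droplets while detached coat contaminates the controls.

Genome analysis offers a second example. The variant caller Sniffles discards large deletions unless read depth drops far enough, and a true deletion can fall short, perhaps because coverage is patchy. Each method turns a usual ratio into a necessary one, and so mistakes atypical positives for negatives.

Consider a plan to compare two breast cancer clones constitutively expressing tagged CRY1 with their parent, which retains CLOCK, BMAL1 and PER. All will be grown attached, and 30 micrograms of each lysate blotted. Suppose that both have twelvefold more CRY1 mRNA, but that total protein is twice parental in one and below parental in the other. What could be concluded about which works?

The clone-to-parent ratio corresponds to enrichment or read depth. Treating it as decisive would credit the first clone and condemn the second, without examining the activity of either.

Nothing yet shows which works. Stable CRY1 expression can combine an mRNA rise of this size with less total protein and stronger target repression. This rests on limited evidence, and probably reflects loss of native CRY1 and of the PER proteins that slow its degradation.

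Increased protein should therefore never be required, even for initial screening. Confirm full-length tagged protein in both clones, and check that the tag doesn't mask the CRY1 antibody's epitope. Then look for reduced DBP mRNA, reduced PER1 and PER2, and raised BMAL1. If the second clone shows this reproducibly, keep it and describe it as having increased CRY1 activity.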